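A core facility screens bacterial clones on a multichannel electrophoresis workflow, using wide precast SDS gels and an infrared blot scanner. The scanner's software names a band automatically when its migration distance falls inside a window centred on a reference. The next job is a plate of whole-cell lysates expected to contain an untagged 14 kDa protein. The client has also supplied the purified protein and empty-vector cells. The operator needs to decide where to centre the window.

Every unknown contains lysate, while the purified reference contains none. Write the pure protein's migration distance as d. In lysate it travels d − s, where s is any slowing, so a window centred on d can miss every correct clone. Standard mixed into equally loaded empty-vector lysate also travels d − s, which cancels the error.

Make that mixture before adding sample buffer, include it from the first run, and centre the window there. Unspiked lysate should be blank at that position. Evidence for slowing is limited to CfaB, so measure s with an adjacent pure lane.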